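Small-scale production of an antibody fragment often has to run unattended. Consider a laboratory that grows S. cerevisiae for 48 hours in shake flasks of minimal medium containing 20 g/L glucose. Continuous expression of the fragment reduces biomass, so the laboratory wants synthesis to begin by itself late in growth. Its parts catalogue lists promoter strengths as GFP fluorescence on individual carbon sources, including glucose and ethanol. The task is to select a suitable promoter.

The conventional choice is ADH2, on the strength of its ethanol entry, but that entry can overstate expression after the diauxic shift by more than an order of magnitude. Growth on ethanol alone does not reproduce the aftermath of glucose exhaustion. Selection therefore requires a time course under production conditions.

SSA1, which peaks at about two days, is the preferred starting candidate. HXT7 better suits a one-day process.

1. Integrate GFP fusions of both, plus ADH2 and TEF1 comparators, using a common locus and terminator.
2. Culture them in production medium buffered with 100 mM MES. Follow glucose, ethanol and fluorescence from early growth until harvest, at roughly four-hour intervals near the shift.
3. Analyse 5,000 to 10,000 fresh cells by flow cytometry. Convert mean fluorescence and scatter to N = FL / sqrt(FSC × SSC), and report 100 × (N / Nref − 1) against a parallel GFP-free reference.
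4. Retain two promoters with low early and high late output, and compare growth and fragment titre.

The last step is essential because SSA1 has only sparse reporter support and may leak in stressed producers.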